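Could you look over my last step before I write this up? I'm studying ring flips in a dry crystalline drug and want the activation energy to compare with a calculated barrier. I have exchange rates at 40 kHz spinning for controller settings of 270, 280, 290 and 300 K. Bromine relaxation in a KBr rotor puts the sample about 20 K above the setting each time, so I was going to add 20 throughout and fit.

Hold the fit until you have checked that 30 K span. Bromine T1 changes so little near ambient temperature that small errors become several kelvin, and your warmer points exceed its calibration. It can echo the controller yet exaggerate the real interval by half, leaving your barrier about a third low. This doesn't show up in every lab, so find out whether it does in yours.

Rerun KBr at all four settings with your original speed and flows, collecting the peak position alongside T1. Correct for field drift and use T = T_ref − (δ − δ_ref)/0.025, with shifts in ppm and a slow-spinning reference of known temperature. The two answers may differ by around 10 K.

Since your powder is dry, settle the matter with a sealed rotor of neat methanol. Calculate T = 409.0 − 36.54Δ − 21.85Δ² from its peak separation in ppm, staying below about 330 K. Fit on that scale if either bromine span agrees within 1–2 K, and report the offsets too. If nothing agrees, publish the range of barriers.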